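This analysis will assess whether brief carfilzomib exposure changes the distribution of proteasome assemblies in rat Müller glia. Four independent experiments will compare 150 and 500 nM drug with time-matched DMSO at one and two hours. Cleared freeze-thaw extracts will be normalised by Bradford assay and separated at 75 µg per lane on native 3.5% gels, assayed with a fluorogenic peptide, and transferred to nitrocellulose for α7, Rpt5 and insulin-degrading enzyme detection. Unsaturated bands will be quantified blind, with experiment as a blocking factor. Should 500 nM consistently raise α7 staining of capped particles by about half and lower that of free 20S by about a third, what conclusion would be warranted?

Working backwards from a wrong conclusion, I first suspect loading, because a Bradford assay does not verify what reached each lane. But extra extract would raise capped and free particles together. Here they move in opposite directions within a lane, so their ratio rises about 2.25-fold, and a loading factor cancels from that ratio. Large and small complexes do transfer differently, but that bias would have to follow treatment across four experiments, which seems unlikely.

The step I can least see is extraction. Inhibitor binding can strengthen the association between core and cap, so treated particles might survive lysis and electrophoresis better. To explain the whole shift, about a third of the control's free 20S would have to come from breakage that the drug prevents. That is a concern in ATP-depleted extracts, but much less so with the usual cold handling in ATP, magnesium and glycerol. It would also still be a drug effect on assembly stability, so it mainly limits what I can say about mechanism.

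I would conclude that brief exposure to 500 nM carfilzomib shifts the recovered proteasome population from free 20S towards capped assemblies. The two changes fit redistribution of a constant pool if roughly 40% of the α7 signal was initially capped, and a matching Rpt5 increase would support the caps being 19S. This does not distinguish faster assembly from greater stability, establish a role for IDE or imply more proteolysis. Indeed, I expect weaker chymotrypsin-like peptide cleavage, because carfilzomib remains covalently bound.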